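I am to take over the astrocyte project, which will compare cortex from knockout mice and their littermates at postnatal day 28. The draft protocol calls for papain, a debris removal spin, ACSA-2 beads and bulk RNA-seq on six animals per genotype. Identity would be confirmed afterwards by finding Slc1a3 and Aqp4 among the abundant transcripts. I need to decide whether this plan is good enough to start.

The identity check is my weak point. Abundant astrocyte transcripts would tell me only which cell type dominates. Cortex is myelinating at this age, and this sort of preparation can leave around a third of the selected cells positive for O4, an oligodendroglial marker. That estimate is thin and comes from one disease-model colony, so I need a number for our line. If the genotypes carry different amounts, I could mistake cell composition for gene regulation, and six replicates would not protect me.

I will first stain an ordinary eluate from each genotype for ACSA-2 and O4, with a viability dye and a cell-permeant nuclear dye. Only live, nucleated singlets count as intact contaminants. A signal made mostly of debris or doublets means I should improve the cleanup first.

Anti-O4 beads used ahead of ACSA-2 selection take out most of the O4 signal, though myelin hits would still need to be located in astrocytes before I believed them.

I will keep the draft if O4-positive cells are rare in both genotypes, and deplete every sample if they are common or unequal.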